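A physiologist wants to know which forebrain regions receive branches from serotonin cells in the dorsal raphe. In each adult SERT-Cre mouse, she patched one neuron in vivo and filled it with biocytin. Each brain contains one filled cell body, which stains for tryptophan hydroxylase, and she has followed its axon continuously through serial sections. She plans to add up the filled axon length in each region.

The usual approach is to identify the cell bodies and then count every labeled fiber, which fails if other cell types also contribute axons. That happens with Cre-dependent viruses, which can express in Cre-negative neighbors. Each target then needs its labeled axons confirmed by staining for serotonin and its transporter.

To see whether that applies, let l(i, r) be the length that labeled neuron i sends to region r. The measured length is L(r) = Σ l(i, r). Set s(i) to 1 for a serotonin neuron and 0 otherwise. The desired length is S(r) = Σ s(i) × l(i, r), so the excess is Σ [1 − s(i)] × l(i, r).

Here the label entered through a pipette, and every traced branch connects to one identified cell. The sum has a single term with s = 1, making the excess zero. Cre played no part in the labeling.

She should therefore proceed as planned, assigning each traced segment to an atlas region and adding the lengths. The stained cell body identifies the whole arbor.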